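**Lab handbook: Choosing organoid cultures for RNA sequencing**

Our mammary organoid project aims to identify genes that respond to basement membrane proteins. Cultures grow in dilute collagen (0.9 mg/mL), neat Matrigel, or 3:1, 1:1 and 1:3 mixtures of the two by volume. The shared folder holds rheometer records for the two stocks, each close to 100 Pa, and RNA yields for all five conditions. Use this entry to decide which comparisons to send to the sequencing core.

Qualify the mixed gels before ordering libraries. The 25% Matrigel gel will probably retain the stocks' stiffness, but the 50% and 75% gels are likely to be softer than either. Genes responding to softness would then be mistaken for ligand targets.

1. **Record final collagen on the sample sheet.** The mixtures contain 0.68, 0.45 and 0.23 mg/mL. This matters because a twofold dilution cuts collagen's storage modulus, G′, about four- to eightfold. Together with lost fibril connections, that outweighs any support from Matrigel filling the pores.

2. **Calculate a reference for dilution alone.** Use G′(f) = Gc(1−f)^a + Ge·f^b, with Matrigel fraction f and stock moduli Gc and Ge. The exponents are the log-log slopes of each stock's dilution series. Placeholder values of two predict half the stiffness at 1:1. The reference is unvalidated and tends to be pessimistic at 25%.

3. **Run at least three gels per condition on the rheometer.** This step decides the submission, because stock readings cannot certify mixtures. Keep to one Matrigel lot, set each gel on the plate for 30 minutes at 37 °C, and measure at 1 Hz and 1% strain. Exceeding the reference points to reinforcement, while falling short points to interference.

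4. **Inspect fibril length and branching by confocal reflection.** Include matching buffer dilutions of collagen to distinguish thinning from disruption. Neat Matrigel has no visible fibrils in this mode.

5. **Flag softened conditions as confounded.** Sequencing cannot untangle simultaneous changes in ligands, stiffness and connectivity. Collagen versus 25% Matrigel is the likeliest usable comparison with a mixture.

6. **Reformulate if higher doses are needed.** Fix final collagen using a concentrated stock, then repeat the rheometry, since these gels could be stiffer.

The expected pattern has limited support, so requalify whenever collagen source, concentration or Matrigel lot changes.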